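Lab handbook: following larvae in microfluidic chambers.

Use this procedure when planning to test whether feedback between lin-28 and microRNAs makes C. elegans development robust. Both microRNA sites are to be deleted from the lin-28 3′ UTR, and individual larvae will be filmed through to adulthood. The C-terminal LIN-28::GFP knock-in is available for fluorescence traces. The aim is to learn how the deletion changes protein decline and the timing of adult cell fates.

1. Delete the sites in both the knock-in and untagged worms. The fusion hides the resulting retarded development, probably through reduced protein potency, so filming it alone would overstate robustness.

2. Load both mutants and both parents at one temperature. Each edit needs its own control, because the normal-looking tagged parent has slightly less LIN-28 activity.

3. Divide tagged mutant traces by tagged parent traces, matching stage and cell type, to measure derepression of the fusion.

4. Judge timing and robustness from the untagged films, where the defect is visible.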